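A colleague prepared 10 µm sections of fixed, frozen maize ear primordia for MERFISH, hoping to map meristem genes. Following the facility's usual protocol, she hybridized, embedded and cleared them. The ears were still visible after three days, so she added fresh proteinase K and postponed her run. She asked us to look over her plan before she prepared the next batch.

Visibility alone did not justify postponing. Cell walls probably survive clearing, and young wheat inflorescences yield good data without becoming transparent. She should digest for one day at 47 °C, then hold without enzyme at 37 °C for one to four days. She should compare DAPI-channel autofluorescence at matched settings before and after a 3–8 hour prehybridization photobleach, then before run-day staining, bleaching 3 hours more if necessary. Lower background and distinct DAPI-stained nuclei justify loading. Because maize may differ, she should verify known markers in a pilot run.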